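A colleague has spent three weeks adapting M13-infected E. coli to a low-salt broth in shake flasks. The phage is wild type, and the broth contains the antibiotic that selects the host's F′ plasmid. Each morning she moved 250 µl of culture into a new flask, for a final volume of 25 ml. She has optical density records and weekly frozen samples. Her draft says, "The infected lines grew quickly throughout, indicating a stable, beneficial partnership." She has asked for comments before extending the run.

**Review:** The records cannot support that sentence, because bacteria can keep growing quickly after their phage has gone. Three weeks of plain dilution is long enough for most lines to lose M13, probably because established infections yield less phage and shed uninfected daughters. The antibiotic only requires cells to keep F′.

First, filter a sample from every flask and spot 2 µl on 0.7% top agar seeded with the susceptible ancestor. A positive spot demonstrates production, though not how many cells are infected. Run PCR on cultures that test negative, since defective or integrated genomes may remain.

Then restart any lost lines from stocks confirmed to produce phage, and change the daily transfer. Each flask should receive 24.5 ml of broth, 250 µl of the preceding culture and 250 µl of hundredfold-diluted uninfected ancestor, freshly grown from the freezer. With comparable overnight densities, newcomers make up about 1% of the inoculum and offer hosts for new infections.

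That fraction is not a proven optimum, so verify it in these flasks by spotting every fifth transfer and the last. Include uninfected flasks with the same additions and tests.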